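PCR around a transposon's former position is meant to find fruit flies in which excision damaged a gene. Yet a line with a normal-sized product can lack the protein, possibly through a small, distant regulatory lesion. Demanding a visible deletion throws that mutant away.

In cell clone tracking, a strict sequence identity cutoff can erase a dominant clone, whose reads all fail together, possibly because its DNA differs from the reference. Each screen discards something real for lacking a customary feature, before anyone examines it.

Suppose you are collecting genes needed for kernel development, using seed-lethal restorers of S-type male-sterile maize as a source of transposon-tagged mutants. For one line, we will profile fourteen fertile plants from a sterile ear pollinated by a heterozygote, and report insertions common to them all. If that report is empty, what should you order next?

Order a reanalysis first. A pass-or-fail requirement sits ahead of any biological test, and such requirements lose whatever is atypical. Universal presence is your identity cutoff, and the causal insertion is the vanished clone, so you could abandon a tagged line as untagged. The clone's reads were there to be recovered, though, whereas your insertion may be absent from a plant however deeply we sequence.

The reason is particular to this maize. Fresh restoring mutations occur at many loci, and each cross selects pollen that carries one. We therefore advise keeping insertions seen in at least twelve of fourteen, for this line and from the outset for later ones. Verify the negatives by PCR and cross them to known S-cytoplasm heterozygotes. Roughly half defective kernels counts against your candidate. Normal kernels point to a new restorer and leave the candidate standing.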